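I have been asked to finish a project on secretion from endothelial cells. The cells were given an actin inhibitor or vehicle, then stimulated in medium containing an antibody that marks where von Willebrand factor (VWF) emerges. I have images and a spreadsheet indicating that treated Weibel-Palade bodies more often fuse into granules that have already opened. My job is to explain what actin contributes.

Ordinarily I would subtract vehicle from treated and assume the shared antibody cancels, but that fails when label and drug interact. The antibody traps VWF, while actin disruption slows its expulsion. Either alone changes cumulative fusion little, yet together they can multiply it severalfold.

My tempting explanation, that longer-lived granules collect more partners, also fails. With actin disruption alone they stay open for minutes and remain separate. More probably, trapped cargo stalls clathrin-mediated retrieval and leaves fusion machinery on the granule, although nobody has shown that accumulation directly.

I therefore need four groups: inhibitor and vehicle, each stimulated with and without antibody. I will fix them, gold-label external VWF without permeabilising, and score serial sections for the fraction of fused granules touching another. Inhibitor minus vehicle without antibody gives the drug's own effect. Subtracting that from the same difference with antibody gives the interaction.

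If the increase needs antibody, I will attribute it to obstructed release. If it survives, I must still consider whether the drug itself impairs release or retrieval.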